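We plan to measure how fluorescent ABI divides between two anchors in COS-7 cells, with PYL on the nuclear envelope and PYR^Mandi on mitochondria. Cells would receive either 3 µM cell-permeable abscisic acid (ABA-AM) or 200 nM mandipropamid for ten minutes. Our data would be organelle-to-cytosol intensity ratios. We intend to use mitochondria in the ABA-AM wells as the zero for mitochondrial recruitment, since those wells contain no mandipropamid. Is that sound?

Use vehicle as your zero, start ABA-AM at 200 nM, and measure each receptor's response to the wrong ligand. The reason follows from what an intensity ratio contains.

With vehicle, the mitochondrial ratio has a baseline value, B. Mandipropamid adds intended recruitment, S, giving B + S. ABA-AM gives B + X, where X is any recruitment it causes there. Your subtraction therefore returns S − X, which equals S only if X is zero. Micromolar ABA-AM can weakly activate PYR^Mandi in these cells, so you cannot assume that, whatever the mechanism.

Three conditions separate the three unknowns. Express each receptor alone with ABI, apply vehicle and each ligand at your working dose for ten minutes, and calculate:

Relative leak = X/S = (wrong ligand − vehicle)/(intended ligand − vehicle).

Do this for both receptors, then confirm with them coexpressed. If there is a leak, first try less of the offending ligand, since 200 nM is no established threshold, and check that enough intended recruitment remains. Proceed at a dose where that recruitment is sufficient and the leak is too small to change your conclusion.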